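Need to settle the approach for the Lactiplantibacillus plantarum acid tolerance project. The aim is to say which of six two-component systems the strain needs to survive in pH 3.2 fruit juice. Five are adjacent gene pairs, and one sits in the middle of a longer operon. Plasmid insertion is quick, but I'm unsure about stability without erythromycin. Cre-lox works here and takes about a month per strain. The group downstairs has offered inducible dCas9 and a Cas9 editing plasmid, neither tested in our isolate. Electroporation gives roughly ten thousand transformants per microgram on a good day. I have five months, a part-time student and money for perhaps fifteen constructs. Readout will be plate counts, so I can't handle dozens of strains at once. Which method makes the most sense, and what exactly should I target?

I'd use Cre-lox to delete each system whole, kinase and regulator together. It works in your isolate, gives stable mutants without erythromycin, and leaves only seven strains to compare. Remove both because a leftover regulator can stay active and a leftover kinase may phosphorylate other regulators. Either could reduce survival even when the system is dispensable, and complementation would still rescue it.

Build all six plasmids together, with roughly 1 kb homology arms, and make the mutants in two overlapping batches. Keep the first and last ten or so codons of each pair, sparing any neighbouring ribosome binding site. Start with the operon system, which needs two rounds if other genes separate the partners. Design the lox72 scar to leave an open reading frame, and check downstream expression by RT-qPCR after excision.

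Allow three months for deletions and two for assays and complementation. Six deletion plasmids and up to six complementing ones, each carrying both genes, leave three spare constructs.

Meanwhile, have the student find a juice exposure that kills about one log of wild type. Then compare three independent cultures per strain, matched for growth phase, at time zero and two later points. Dilute in buffer to stop the acid killing, and spot 10 µl drops to save plates. Retest hits in juice adjusted to about pH 5.5 to show that acidity is responsible.

If a pair won't delete, borrow dCas9, since it may be essential, but expect downstream genes to be silenced too. I'd skip insertions, which can revert and are polar, and Cas9, which may yield few survivors at your efficiency.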